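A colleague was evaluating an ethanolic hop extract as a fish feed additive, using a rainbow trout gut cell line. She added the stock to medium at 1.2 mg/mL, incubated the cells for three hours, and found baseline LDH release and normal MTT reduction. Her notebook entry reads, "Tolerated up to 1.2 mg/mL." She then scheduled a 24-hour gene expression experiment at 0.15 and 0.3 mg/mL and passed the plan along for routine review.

The words "up to" are unsupported, since only one concentration was examined. Hydrophobic material can separate out when an ethanol stock meets medium, and a concentrated mixture may appear benign while one four to eight times weaker ruptures membranes. Her working doses lie in just that range. Early MTT readings can miss the injury, leaving her to mistake a damage response for a nutritional effect.

Before collecting RNA, she should halve the dose repeatedly from 1.2 to about 0.019 mg/mL, holding ethanol constant, and measure LDH after the full 24 hours. With vehicle and total-lysis controls, percentage release is 100 × (treated − vehicle) / (lysis − vehicle). The lowest dose exceeding 10% disqualifies itself and everything above it.

She should also briefly centrifuge each mixture without cells, comparing absorbance before and after at a wavelength the extract absorbs. Proportionally greater losses at higher doses reveal precipitation. Spiking lysate with extract will show whether the assay is being suppressed.

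This concern rests on slender evidence from a different system, so her own curve must decide.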